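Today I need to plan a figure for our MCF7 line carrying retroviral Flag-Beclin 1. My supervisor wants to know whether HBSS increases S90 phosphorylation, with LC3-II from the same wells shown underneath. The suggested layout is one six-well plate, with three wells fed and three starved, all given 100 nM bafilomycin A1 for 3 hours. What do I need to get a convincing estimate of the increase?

I need a second plate with vehicle in place of bafilomycin. This exposure induces S90 phosphorylation in fed MCF7 cells expressing Flag-Beclin 1, so all three reference wells would be stimulated. They might agree beautifully and still lead me to underestimate starvation.

The line also has a phospho-S90 band in ordinary medium, perhaps owing to high expression. With only treated wells, I couldn't tell how much of the fed signal was there already and how much the inhibitor added.

I'll treat and harvest both plates together and quantify phospho-S90 relative to total Beclin 1. Starved versus fed on the vehicle plate will answer my supervisor's question. Fed wells compared across plates will show the drug's contribution. For the lower panel, I'll subtract normalized LC3-II without the inhibitor from that with it, separately for each medium.

I'm seeding twelve wells, and the increase quoted in the legend will come from the vehicle plate.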